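A hasty observer might decide that Syrian hamsters cannot hibernate, since they can stay active through weeks of cold and short days. But hibernation is optional for them, and with plentiful food it takes months to begin. Gradually cutting rations after cold acclimation brings it forward.

Dairy bacteria can be just as unrevealing. Two lactococcal strains that differ in their tendency to digest themselves may both remain largely intact in plain buffer at 30 °C, yet separate at 37 °C. In both cases, an easy setting leaves a real property unexpressed.

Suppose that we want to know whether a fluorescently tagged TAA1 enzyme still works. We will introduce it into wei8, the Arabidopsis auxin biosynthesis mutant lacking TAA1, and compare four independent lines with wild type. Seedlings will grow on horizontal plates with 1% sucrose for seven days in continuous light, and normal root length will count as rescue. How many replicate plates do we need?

Before counting plates, notice that success here means finding no difference in a single undemanding environment, where working and broken systems often perform alike. These plates correspond to the full food dish and the cooler buffer: wei8 itself makes roots of roughly normal length on them. A dead enzyme would pass, however many plates we used.

The resemblance cannot tell us which conditions to substitute, and why the effective ones work is unknown. Stand the plates vertically at about 22 °C for three days in darkness, then four in continuous light. Even the wei8 single mutant then shows badly impaired downward growth and degeneration of the meristem, the root's dividing zone. Because the evidence comes mainly from one laboratory's images, first run wild type beside untransformed wei8. Measure downward distance divided by root length, count degenerated tips, and choose the replicate number from that gap and its plate-to-plate variation.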